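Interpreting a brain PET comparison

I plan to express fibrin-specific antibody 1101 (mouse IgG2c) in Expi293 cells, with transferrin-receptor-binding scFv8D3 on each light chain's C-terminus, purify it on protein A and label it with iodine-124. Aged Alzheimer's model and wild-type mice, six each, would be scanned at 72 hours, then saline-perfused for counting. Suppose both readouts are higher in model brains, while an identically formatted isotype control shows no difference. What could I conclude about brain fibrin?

The matched isotype control argues against differences in transferrin receptor transport, leakage or nonspecific retention, while perfusion shows that the extra signal is not circulating blood.

Could the fusion have spoiled fibrin recognition? The light chain's C-terminus is far from the binding site, so altered specificity is unlikely. Weaker binding would shrink the difference you saw. Substantial binding to plasma fibrinogen would tend to tie up the tracer in the blood of both groups, and that pool is washed out before counting.

You could conclude that the aged model brains contain more antibody-accessible fibrin than wild-type brains, whether in vessel walls or parenchyma, and that PET detects this difference in vivo.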